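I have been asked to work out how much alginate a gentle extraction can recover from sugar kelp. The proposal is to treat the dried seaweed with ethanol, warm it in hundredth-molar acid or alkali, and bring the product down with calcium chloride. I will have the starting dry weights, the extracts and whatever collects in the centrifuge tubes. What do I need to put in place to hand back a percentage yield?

Above all, I need to analyse washed and unwashed pellets beside a known alginate. With these extractants, the crude solid measures no more than about a twentieth mannuronic acid, and fucose outweighs it. Calling the whole thing alginate would probably overstate my yield. Calcium likely precipitates fucoidan as well, and salts and trapped extract may add weight. In the other direction, hydrolysis losses and uncounted guluronic acid could conceal real alginate.

I will run three precipitations, each with equal volumes of extract and 2% w/v CaCl₂, kept at 4 °C overnight and then spun. I will divide every pellet, wash one half, and get dry mass and ash on both. The supernatants must be saved, since some alginate escapes calcium in these extracts. After sampling them, I will add four volumes of ethanol and dry and weigh what falls out.

For hydrolysis I can adapt a seaweed-powder recipe: 0.3 g in 3 mL of 72% w/w sulfuric acid at 30 °C for an hour, diluted to 4%, then an hour at 121 °C. The known alginate goes straight into the same treatment to give me recoveries. Once everything is neutralised, I will measure fucose, mannuronic acid and guluronic acid in the solids and liquids by anion-exchange chromatography with pulsed amperometric detection, using 150 mM sodium acetate in 60 mM NaOH to elute the acids.

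If the washed solid is nearly pure calcium alginate and little remains dissolved, I can weigh from then on. Otherwise, calculating from the sugars might serve, and I will try that first. Each precipitate's percentage is 100 × its dry mass × the summed, recovery-corrected mass fractions of the two acids × 0.907 ÷ seaweed dry mass, with 0.907 converting to polymer. I will add the calcium and ethanol contributions.

For now, my results column will be headed "CaCl₂-precipitated solids".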